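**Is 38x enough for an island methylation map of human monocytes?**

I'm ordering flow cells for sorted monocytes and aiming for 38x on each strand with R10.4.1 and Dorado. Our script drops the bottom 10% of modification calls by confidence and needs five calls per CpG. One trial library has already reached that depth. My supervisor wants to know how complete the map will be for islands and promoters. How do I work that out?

**Best answer**

The standard calculation multiplies 38 by 0.9 and takes the Poisson probability of fewer than five calls, which is essentially zero. Its flaw is assuming that every site sheds calls at the same rate. Some CpGs fail in almost every read, and islands and promoters have more than their share. You could lose about one island site in ten, and extra flow cells may recover few.

Support for that number is narrow, so measure it in your trial library. Export per-strand counts without filtering (N) and with your genome-wide threshold (V), then compute:

filter dropout = count(N ≥ 5 and V < 5) / all sites in the category

Do so for islands, GC-content bins, and promoters on either side of an observed-to-expected CpG ratio of 0.6. Give your supervisor this fraction and, separately, the fraction with N < 5. Completeness is one minus both.

The gaps seem to favor unmethylated CpGs, so the map may overstate methylation. If that matters, try another caller or a gentler cutoff, checking accuracy against bisulfite data if you can.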